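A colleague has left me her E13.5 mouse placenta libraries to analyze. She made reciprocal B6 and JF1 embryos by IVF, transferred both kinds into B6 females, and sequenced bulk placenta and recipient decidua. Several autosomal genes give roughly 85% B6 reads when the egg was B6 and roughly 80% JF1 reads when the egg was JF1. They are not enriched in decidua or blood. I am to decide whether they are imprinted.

Most people would compare the two cross directions, apply the decidual correction and call the genes that follow the egg's allele. Before doing that, I should ask whether uterine cells could produce this pattern.

They can after natural matings. The mother's cells at the invasion boundary cling to the placenta, and their specialized transcripts are so diluted in whole decidua that correction misses them. Because the mother's strain switches with the cross, those reads imitate imprinting.

Here, however, every pregnancy was carried by a B6 female. Her cells add B6 reads in both directions. They cannot account for an excess of JF1 reads when the egg was JF1, and would actually reduce it. That excess has to come from the conceptus.

So the ordinary analysis stands. The B6 share is about 0.85 when maternally inherited and 0.20 when paternally inherited, giving a bias near 0.65. I'll treat recipient reads as B6 in both groups, require significance, replication and an absolute bias of at least 0.4, and report the passing genes as imprinted in these placentas.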